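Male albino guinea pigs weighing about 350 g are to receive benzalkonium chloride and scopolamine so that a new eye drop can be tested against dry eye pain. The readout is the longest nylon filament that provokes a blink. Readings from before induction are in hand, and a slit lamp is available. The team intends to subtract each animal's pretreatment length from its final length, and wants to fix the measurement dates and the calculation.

A hasty subtraction using a baseline from around day 10 could report that an effective analgesic increases pain. The reason follows from what produces a blink.

A longer filament presses more gently, so a greater threshold length L means greater sensitivity. As a bookkeeping model, write:

L(t) = N − I(t) + S(t) − D(t).

Here N is the normal length, I is sensation lost through injury, S is sensitization, and D is drug relief. Between an untreated baseline and the final reading:

Change in L = (fall in I) + (rise in S) − D.

Around day 10, the cornea is swollen, sometimes ulcerated, and almost unresponsive, probably because I dominates. By day 21, acute damage has mostly subsided despite unchanged dosing, and S dominates. Expect roughly 50 mm then, against a normal 25–30 mm. An early baseline thus adds a large positive term that can swamp D. The procedure follows from removing it.

1. Keep the preinduction readings and run saline controls to establish N.
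2. Give 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg scopolamine hydrobromide subcutaneously four times daily.
3. Wait through the numb phase, with veterinary oversight and predefined humane endpoints for worsening ulcers.
4. Take the baseline on day 21. Record spontaneous blinks and eyelid opening, then shorten the filament from 60 mm in 5 mm steps until two of three touches elicit blinking.
5. Randomize when edema and ulcers have largely gone, dryness persists and L exceeds control values. Otherwise, reassess welfare and measure later.
6. Treat on days 22–35 while maintaining both agents, so that withdrawal cannot mimic relief.
7. Because S tends to keep growing, estimate D as the mean vehicle change minus the mean drug change. Confirm that vehicle animals remain hypersensitive, noting that the 60 mm ceiling can hide further increases.
8. Because renewed injury also shortens L, accept D as analgesia only if the corneas have not deteriorated.

The evidence is from one laboratory and the crossover day is unmapped, which makes step 5 essential.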